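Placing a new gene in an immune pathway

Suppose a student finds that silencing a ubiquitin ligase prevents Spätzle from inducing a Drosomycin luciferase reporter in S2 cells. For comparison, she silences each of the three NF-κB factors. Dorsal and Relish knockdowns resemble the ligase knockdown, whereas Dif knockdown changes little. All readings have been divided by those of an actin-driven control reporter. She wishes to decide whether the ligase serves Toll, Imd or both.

All three of her reference genes encode transcription factors, and at this level the assay does not separate the pathways. The familiar scheme pairs Relish with Imd, yet Spätzle-driven Drosomycin reporter activity in S2 cells requires Relish together with Dorsal. It largely survives the silencing of PGRP-LC, Imd, Tab2 or Kenny. Resemblance to Relish is therefore insufficient to place the ligase in Imd signalling. The two factors may cooperate at the promoter, although knockdowns cannot prove this.

The informative comparison lies upstream. She should add MyD88 and Kenny knockdowns, include induced and uninduced GFP dsRNA wells, and calculate after about 48 hours:

Percent activity = 100 × R(knockdown) / R(induced GFP),

where R is reporter divided by normaliser. If MyD88 knockdown approaches the uninduced value while Kenny knockdown stays high, the ligase is needed for a Toll response. An Attacin A reporter, stimulated for four hours with heat-killed E. coli, then checks that the Kenny dsRNA works and tests whether Imd signalling also needs the ligase.

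Findings on Relish vary between laboratories, so each cell stock needs its own calibration. The pattern should not be extended to adult flies, where Dif is the main Toll effector.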